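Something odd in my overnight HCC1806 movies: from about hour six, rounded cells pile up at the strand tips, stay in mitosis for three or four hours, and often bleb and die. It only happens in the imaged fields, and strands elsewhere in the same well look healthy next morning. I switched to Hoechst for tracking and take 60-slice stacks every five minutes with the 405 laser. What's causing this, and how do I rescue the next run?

This is almost certainly phototoxicity from exciting Hoechst at 405 nm. The dye sensitizes DNA to light, and you're giving each field 720 scans an hour, enough to cause mitotic arrest and death. The healthy strands elsewhere got the same dye and medium, which largely clears both. Tips probably show it most because that's where cells are dividing.

For the next run, drop Hoechst and the 405. Use SPY650-DNA or SiR-DNA at 640 nm, starting around 1:2000 or 100 to 250 nM respectively, since these can also disturb cycling at higher doses. Take 20 to 25 slices, 3 to 4 µm apart, every 10 to 15 minutes, at the lowest power that lets you track nuclei. Longer term, H2B-mCherry is a better label.

If you're stuck with Hoechst, try 20 to 50 ng/ml with those lighter stacks every 15 to 20 minutes, or track in transmitted light and stain at the end.

Pilot it overnight with one field on the old settings, a few on the new, and some imaged only at the start and end. You want most mitoses finishing within about an hour and strands growing as far as in the barely imaged fields. If they don't, halve the light again.

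I wouldn't use the existing movies for division or invasion rates, even before hour six, because damage starts before it shows.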